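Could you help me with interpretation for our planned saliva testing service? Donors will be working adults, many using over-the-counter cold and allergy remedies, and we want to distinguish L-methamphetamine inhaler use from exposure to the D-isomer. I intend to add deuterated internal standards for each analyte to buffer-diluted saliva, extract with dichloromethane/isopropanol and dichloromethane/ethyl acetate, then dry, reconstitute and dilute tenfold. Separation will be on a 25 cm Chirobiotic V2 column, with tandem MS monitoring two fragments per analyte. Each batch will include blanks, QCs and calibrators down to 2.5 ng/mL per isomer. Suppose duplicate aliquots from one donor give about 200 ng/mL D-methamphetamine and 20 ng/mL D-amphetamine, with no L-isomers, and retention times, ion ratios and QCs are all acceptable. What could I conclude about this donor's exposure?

Let's start with whether a cold remedy could produce these peaks. Protonated methamphetamine has m/z 150 and amphetamine 136, whereas pseudoephedrine is at 166, phenylephrine at 168 and diphenhydramine at 256. Pseudoephedrine readily loses water in the source, but that gives 148. To fool us, an interferent would need the right precursor, both fragments in the right ratio and the D-isomer's retention time, and we would need a second match for amphetamine. That is very unlikely. The known conversion of pseudoephedrine to methamphetamine is associated with derivatisation and hot GC injectors, which we aren't using.

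Could a large excess of medicine suppress ionisation instead? It could, but we dilute the extract tenfold and use deuterated standards that experience nearly the same suppression. Suppression also cannot create D-isomer peaks. For inhaler use to explain the sample, we would have to lose the L peak entirely and invent a D peak at 80 times our lowest calibrator. Neither the body nor this mild extraction appreciably converts L-methamphetamine into D, and the calibrators establish which peak is which.

Now we look at the two results together. D-amphetamine at about a tenth of the parent concentration fits normal metabolism with the configuration retained. It supports the drug having passed through the body, and we don't need separate amphetamine use to explain it.

We can conclude that this donor was recently exposed to D-methamphetamine, roughly within the past few days, and that an L-methamphetamine inhaler or ordinary cold and allergy remedies do not explain the finding. We would report the L-isomers as not detected at our limit. The result doesn't establish dose, exact timing, impairment or illegality, since prescribed methamphetamine or a precursor drug such as benzphetamine can give the same isomers, so the usual medication review should precede any finding of illicit use.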